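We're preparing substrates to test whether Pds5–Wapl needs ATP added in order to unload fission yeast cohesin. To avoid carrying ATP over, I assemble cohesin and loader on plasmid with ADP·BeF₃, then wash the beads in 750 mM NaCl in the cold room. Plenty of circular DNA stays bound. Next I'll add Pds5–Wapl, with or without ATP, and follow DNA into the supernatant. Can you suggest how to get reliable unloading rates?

First establish that your substrate is loaded. With ADP·BeF₃, cohesin and loader enclose DNA before ring entry. That intermediate survives cold salt and releases linearized DNA, so its decay could pass for unloading.

Prepare ATP and no-nucleotide reactions alongside yours. Incubate the washed beads for one hour at 32°C in 500–750 mM NaCl without nucleotide or analog, keeping matched portions on ice, then wash again. Expect the analog signal to approach background while ATP-loaded DNA mostly remains. Use those ATP-loaded, warm-treated beads for unloading, and express release over time relative to the DNA they retained.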